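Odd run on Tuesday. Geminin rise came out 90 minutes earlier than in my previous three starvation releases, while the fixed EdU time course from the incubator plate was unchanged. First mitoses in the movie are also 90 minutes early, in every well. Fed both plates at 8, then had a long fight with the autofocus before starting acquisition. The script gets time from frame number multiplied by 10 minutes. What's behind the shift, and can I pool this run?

The shift is almost certainly in your time zero. The cells started their clock at the 8:00 feed, but the script starts at the first frame, so time spent fighting the autofocus makes everything look early. That explains why geminin and mitosis moved by the same amount in every well, while the EdU plate, timed from feeding, didn't move.

To confirm it, read the first frame's acquisition time from the image metadata or microscope log, since file dates can change on copying. Do the same for the previous three runs. Tuesday's gap between feeding and imaging should be about 90 minutes longer than theirs, so if you normally start at 8:15, expect about 9:45.

If that matches, you can pool the run once you've recalculated time as each frame's timestamp minus the feed time. Apply this to all four runs, because the others will have smaller offsets of their own, and keep each run as one replicate. Use the recorded delay, as sliding the curves until they agree would erase real variation. Missing the first hour or two won't matter for S entry, provided the plate stayed warm and gassed.

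If the start time doesn't account for it, check the actual frame spacing. Autofocus can push a loop beyond 10 minutes, which also makes events look early, although mitosis would then shift more than geminin. If you can't recover the start time at all, leave Tuesday out of the release-to-S comparison but keep its geminin-to-mitosis intervals, which don't depend on time zero.

For future runs, make feed time a required input to the script, and set up positions and focus while the cells are still in starvation medium.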